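A Western blot is supposed to reveal which forms of a protein a cell contains. But warm a protein that crosses the membrane many times in the detergent SDS, and much of it can clump into one tidy band. You may take that band for a natural, sugar-coated version.

Chemists meet something similar when heating certain two-sulfur compounds with thiolate to remove methyl groups. One sulfur can depart as a ring closes, perhaps driven by aromatic stability. The methyl signals vanish from the spectrum just as hoped, although the molecule is wrong.

Each procedure makes something that is then misidentified.

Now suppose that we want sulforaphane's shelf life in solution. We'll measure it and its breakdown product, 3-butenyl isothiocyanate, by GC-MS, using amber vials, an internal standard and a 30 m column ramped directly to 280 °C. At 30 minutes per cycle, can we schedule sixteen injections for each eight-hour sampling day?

That timetable assumes that minutes of heating leave an unstable substance unchanged. Whenever analysis drives a reaction, its products get confused with the sample's history.

Our column is the warm detergent or the thiolate bath, though the chemistry differs. It can consume sulforaphane and make the very product we would blame on storage, even in a fresh sample.

So fix the oven before the calendar. Sulforaphane decomposing in the column gives a broad hump just before its own peak, which you'll overlook at the product's normal retention time. Trace m/z 113 throughout a standard's run. Keep the inlet at 225 °C, split 20:1, and the transfer line hot. After one minute at 60 °C, climb at 10 °C/min to 150 °C and hold 14 minutes, longer if elution is incomplete. Finish at 20 °C/min to 280 °C, holding ten minutes. That takes about 41 minutes before cooling, so schedule roughly ten injections, including standards.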